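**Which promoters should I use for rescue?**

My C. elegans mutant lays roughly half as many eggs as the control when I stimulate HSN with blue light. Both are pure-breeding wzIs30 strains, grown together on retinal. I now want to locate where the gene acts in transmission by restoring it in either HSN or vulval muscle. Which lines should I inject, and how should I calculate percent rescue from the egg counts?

Confirm the deficit with one copy of wzIs30 before injecting anything. In homozygotes, this transgene leaves some HSNs malformed, and your mutant may suffer more than the control. An HSN construct could then "rescue" by protecting development, sending you after a transmission role that does not exist. The damage is documented only qualitatively, so look at your own animals.

For both mutant and control, cross wzIs30 homozygous males to hermaphrodites of the same genotype minus the transgene. Pick YFP-positive late L4 daughters, feed retinal for 24 hours, and count eggs over 60 seconds of light, with no-retinal controls. Make new crosses each time.

If the deficit persists, use promoters verified for HSN or vulval muscle. Put the rescue constructs in the mutant mothers, with a non-YFP marker, and select daughters carrying both labels. Using heterozygote means throughout, calculate:

Percent rescue = 100 × (rescued − mutant) / (control − mutant).

Check HSN cell bodies, processes and vulval synapses in every group, rescue lines included. If rescue also repairs abnormal anatomy, that percentage does not isolate transmission.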